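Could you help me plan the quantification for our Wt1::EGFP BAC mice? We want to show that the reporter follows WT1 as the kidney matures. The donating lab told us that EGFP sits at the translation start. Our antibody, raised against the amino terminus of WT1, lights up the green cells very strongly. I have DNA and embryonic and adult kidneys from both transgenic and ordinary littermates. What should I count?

Hold off counting, because any amino-terminal WT1 left on EGFP could make the reporter confirm itself. Check whether staining spreads beyond nuclei only in transgenics, and sequence and translate the actual junction. Test any fusion by staining it in WT1-negative cells.

If it binds the antibody, switch to the podocyte marker nephrin, paired with WT1 in ordinary littermates and EGFP in transgenics. At both ages, compare the share of labeled cells that are podocytes and the share of podocytes labeled. Matching shares support fidelity across populations, though not cell by cell.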